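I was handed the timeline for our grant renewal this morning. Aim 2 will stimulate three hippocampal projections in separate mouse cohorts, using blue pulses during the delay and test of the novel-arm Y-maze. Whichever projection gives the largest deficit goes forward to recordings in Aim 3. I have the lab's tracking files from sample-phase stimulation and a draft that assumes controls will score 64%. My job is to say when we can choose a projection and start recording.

The date depends on having deficits to rank, and those depend on controls preferring the novel arm. Can I keep 64%? No, because it describes mice scored after the light had stopped. With light through the delay and test, even fluorophore-only mice can sink to 50%. All three projections would then look alike, whatever they do.

I will assume 50–55%, so my largest expected deficit shrinks from fourteen points to five at most. Detecting five takes roughly eight times as many mice, and ranking projections is harder still.

The evidence for this collapse is narrow, and good shielding might prevent it. My first milestone must therefore be a pilot in tethered, shielded, opsin-free mice, comparing no light, sample light, and our proposed timing.

If our timing leaves preference clearly above chance, I will use its mean and SD in n ≈ 16 × SD²/[f × (mean − 50)]² per group, with f the fraction abolished, and schedule the cohorts accordingly. Otherwise, Aim 2 needs another task, perhaps rewarded alternation. The recording date stays conditional on that pilot.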